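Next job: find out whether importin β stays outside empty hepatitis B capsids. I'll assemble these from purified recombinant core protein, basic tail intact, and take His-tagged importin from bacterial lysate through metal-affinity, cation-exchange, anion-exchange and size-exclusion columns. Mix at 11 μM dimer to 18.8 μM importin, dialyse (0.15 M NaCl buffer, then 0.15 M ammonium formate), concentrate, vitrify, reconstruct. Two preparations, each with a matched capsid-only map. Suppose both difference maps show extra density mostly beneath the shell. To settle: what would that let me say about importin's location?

A difference map records added or moved mass without identifying it, so each possible source needs tracing. Nucleic acid is the obvious alternative, because the basic core tail binds bacterial RNA avidly. However, any RNA that survives core purification and is packaged during assembly is present in both the complex and its matched control, and it subtracts out.

To appear in the difference, nucleic acid would have to arrive with the importin. Most is lost in the metal-affinity wash, more flows through the cation exchanger, and the remainder generally binds the anion exchanger more tightly than protein does. Size exclusion then removes small fragments and large complexes. At roughly 90 nM capsids, adding even 0.3 MDa to each would require about 30 µg/mL RNA alongside 1.8 mg/mL importin. That would conspicuously raise the A260/A280 ratio and is implausible after four columns. Dialysis and concentration introduce no further source.

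The tails themselves could also move. Importin binding outside would tend to draw them outwards, however, reducing interior density. Rearrangement within the cavity would give paired gains and losses, so it would not explain a net interior gain in maps scaled on the shell.

That leaves importin, which can remain free, bind outside or become enclosed. Free protein contributes background, while flexibly tethered external protein is spread over a large volume and fades on averaging. Confined protein is more readily seen, so the map can understate the external share. Folded importin is too large for the pores, and entry would probably involve transient opening or partial reassembly of the shell.

The result would support the conclusion that importin β does not stay entirely outside, and that some lies within the capsids under these conditions. It would not establish that most bound importin is internal, that every capsid contains it, or how it entered.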